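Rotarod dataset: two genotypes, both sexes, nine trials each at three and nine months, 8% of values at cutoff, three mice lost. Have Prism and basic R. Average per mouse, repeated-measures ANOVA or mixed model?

Use a mixed model, because it keeps the three-month data from the lost mice, which repeated-measures ANOVA would drop. Average the nine trials per mouse at each age, then in R load lmerTest and fit lmer(latency ~ genotype * age * sex + (1 | mouse), data = d), with age as a factor. Use emmeans for the genotype difference at each age and whether it changes, reporting confidence intervals and Holm-adjusted p values. Prism's mixed-effects option can also handle these averages.

Plot by trial and sex first, since averages can hide a brief deficit. If learning matters, keep the individual trials, add trial and its interactions with genotype and age, and include (1 | mouse:age) as a second random effect. Practice may let impaired mice catch up, so report any nine-month null as coming from trained animals, and check naive mice or an unfamiliar task before calling coordination normal.

Having 8% at cutoff is usually tolerable, so keep those values and check the residuals. If they cluster in one group, the ceiling may shrink the difference or mimic an interaction. In that case, confirm the result on individual trials with a mixed Cox model in coxme, treating cutoffs as censored.

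Report the lost animals' genotypes and why they were lost, since losses related to the phenotype can still bias the model. If you have body weights, rerun with weight as a covariate, because heavier mice tend to fall sooner.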